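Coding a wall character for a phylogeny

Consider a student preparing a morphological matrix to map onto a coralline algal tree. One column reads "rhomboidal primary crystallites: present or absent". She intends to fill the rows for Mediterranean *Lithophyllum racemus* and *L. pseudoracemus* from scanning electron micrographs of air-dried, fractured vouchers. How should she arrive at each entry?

A voucher of either species can suggest both states: its hypothallus shows regular rhomboids, while its perithallus and often its epithallus show irregular shapes. Coding only indistinct walls could put a false loss on the tree. As laboratories' findings conflict, she should first compare how often each tissue shows clear rhomboids in a few vouchers, using unlabelled images matched for fracture and magnification. Clear plates in the customary epithallial and meristem walls earn "present". Where those walls are ambiguous, she should try the hypothallus before coding "absent", and compare taxa using like tissues.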